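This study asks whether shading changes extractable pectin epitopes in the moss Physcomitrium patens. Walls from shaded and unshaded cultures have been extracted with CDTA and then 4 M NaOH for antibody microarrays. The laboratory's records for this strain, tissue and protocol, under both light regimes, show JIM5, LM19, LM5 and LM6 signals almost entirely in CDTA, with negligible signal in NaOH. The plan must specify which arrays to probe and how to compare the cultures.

Pectin antibodies will be applied to the CDTA arrays only. That allocation fails in spikemosses, where pectin epitopes are released mainly by NaOH and even JIM5 can still detect homogalacturonan in the alkali extract. It would also need a pilot in untested material. Here, both extracts have already been checked with the same antibodies under both growth conditions, and NaOH contributes negligibly. We will therefore proceed conventionally, comparing background-corrected, unsaturated CDTA spots at equal starting wall mass across independent cultures and reporting relative epitope signals.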